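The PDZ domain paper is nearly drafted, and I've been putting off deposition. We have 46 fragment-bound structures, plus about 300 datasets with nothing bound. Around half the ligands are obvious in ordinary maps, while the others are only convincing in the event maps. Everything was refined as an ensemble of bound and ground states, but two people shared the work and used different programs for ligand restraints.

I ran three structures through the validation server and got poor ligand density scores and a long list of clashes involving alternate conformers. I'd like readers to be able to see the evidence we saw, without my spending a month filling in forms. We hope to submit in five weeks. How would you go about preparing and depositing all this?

I'd use a PDB group deposition for the 46 structures and put the full evidence on Zenodo. Five weeks should be enough.

1. Contact RCSB now about GroupDep access and how to supply event maps and the unbound data. Fill in shared metadata once, with a spreadsheet for what varies.
2. Regenerate all restraints with one program, such as AceDRG or Grade2, from checked SMILES. Match the atom names and briefly rerefine everything by script.
3. Check alternate conformer labels and occupancies, including waters. Overlapping atoms from different states need different, nonblank labels, with occupancies totalling no more than one. Fix any clashes that remain within a state.
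4. Deposit the ensembles you refined, since stripping out the ground state changes the R factors. Include event map coefficients as an extra block in each structure factor mmCIF. XChemExplorer can prepare these if you used it.
5. Archive the 300 unbound datasets, ground state model, event and Z maps, restraints and PanDDA settings. Add models of the bound state alone for easy viewing.

Poor density scores are expected at low occupancy because validation uses ordinary maps. Explain that in the entries and methods, and give each ligand's occupancy, background correction and event map image in the supplement.

Take one strong and one weak binder through validation before batching the rest, then aim to deposit by week three, on hold until publication.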